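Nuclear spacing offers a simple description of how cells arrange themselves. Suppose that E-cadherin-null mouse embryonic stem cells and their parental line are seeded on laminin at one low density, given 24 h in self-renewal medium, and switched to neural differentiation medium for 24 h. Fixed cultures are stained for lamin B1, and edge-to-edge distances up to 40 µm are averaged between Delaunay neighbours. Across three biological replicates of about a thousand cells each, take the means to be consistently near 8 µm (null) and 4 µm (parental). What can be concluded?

Delaunay triangulation identifies each nucleus's immediate neighbours, so the mean gap describes local packing. The lines were seeded at the same density and treated alike, and the difference recurs across three biological replicates, which are the proper units of comparison.

The 40 µm limit deserves a moment's thought, because it discards some distances. Its main effect is to remove links that cross empty substrate between colonies. To manufacture this result, it would have to hide many widely separated parental neighbours, yet parental cells normally grow in tight colonies. It is more likely to exclude true neighbours among scattered null cells, which would make the measured difference conservative. Both means also lie far below the limit.

The direction agrees with the role of E-cadherin in holding embryonic stem cells together in compact groups. After 24 h in neural differentiation medium, the E-cadherin-null cells are therefore more loosely packed than the parental cells, with gaps between neighbouring nuclei about twice as wide, a difference of roughly 4 µm.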